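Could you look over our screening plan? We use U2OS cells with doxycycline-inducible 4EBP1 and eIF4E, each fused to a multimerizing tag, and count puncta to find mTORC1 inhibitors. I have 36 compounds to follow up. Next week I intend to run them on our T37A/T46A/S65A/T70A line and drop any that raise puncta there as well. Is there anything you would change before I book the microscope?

Keep compounds that score in both lines. Your quadruple mutant can still gain puncta when mTORC1 is blocked, so that filter could discard your real inhibitors. Build the always-on control by substituting alanine for every 4EBP1 serine and threonine, or for the RAIP motif at residues 13–16, which is less well tested. Experience varies among labs, so first compare your current and replacement lines at similar expression after about 12 hours of vehicle or 50 nM Torin1. Require equally high puncta either way. Then classify candidates by blotting endogenous phospho-S6K and phospho-4EBP1.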